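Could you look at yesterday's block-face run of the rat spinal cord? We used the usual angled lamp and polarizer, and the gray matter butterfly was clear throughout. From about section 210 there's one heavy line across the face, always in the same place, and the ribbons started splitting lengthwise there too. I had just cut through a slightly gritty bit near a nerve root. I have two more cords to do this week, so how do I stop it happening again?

I can't see the images here, but that sounds like a nicked blade. The gritty spot, probably a bone fragment or calcified meninges, would have chipped the edge, which then scored the face and split every ribbon in the same place. Your lighting can stay as it is.

Slide the blade to an unused stretch or replace it, and take a few cuts. If the line disappears, it was the nick. If it returns at the same place in the tissue, grit is still embedded and damaging the new edge. Lift it out with a fine needle under magnification, or apply surface decalcifier for 10 to 15 minutes, then rinse and dry. Acid can affect immunostaining, so prefer a longer EDTA soak if that matters. If the line survives with no grit present, clean the blade holder and check it for burrs.

If the next two cords aren't embedded yet, inspect them under a dissecting microscope, remove bone chips and loose dura, and trim the roots. Otherwise, trim with an old blade and section with a fresh one. Stop as soon as you feel grit, deal with it and move the blade, leaving the block clamped to preserve alignment.

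Yesterday's stack is probably still usable. Mask the line during registration so the software doesn't align to it, and check the sections after 210 for lost tissue.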